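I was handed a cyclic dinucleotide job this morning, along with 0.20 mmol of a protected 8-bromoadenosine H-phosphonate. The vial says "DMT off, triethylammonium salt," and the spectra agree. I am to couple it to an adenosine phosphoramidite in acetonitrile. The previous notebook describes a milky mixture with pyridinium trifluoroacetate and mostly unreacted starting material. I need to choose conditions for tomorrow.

My first thought is ethylthiotetrazole, but "milky" suggests that the salt never dissolved, and swapping or increasing the activator won't address that. Having no DMT made the acid and pyridine steps look redundant, yet they can also improve solubility. I'll put them back after checking that my protecting groups can stand acid.

I'll dissolve the salt in 2.4 mL of dichloromethane, then add 36 µL of water and 2.4 mL of 6% dichloroacetic acid in dichloromethane. After ten minutes I'll add 0.29 mL of pyridine, evaporate, and strip three times from dry acetonitrile. I mustn't wash it or run a column, because the leftover pyridinium dichloroacetate is probably my activator.

The deciding check is whether the residue dissolves in 0.5 mL of dry acetonitrile. There is little precedent, so I want to see that myself. Only then will I add 0.26 mmol of amidite in acetonitrile, making 2 mL, with no activator. After ten minutes I'll look for phosphite near 140 ppm by phosphorus NMR, then oxidize with 0.60 mmol of tert-butyl hydroperoxide for half an hour.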